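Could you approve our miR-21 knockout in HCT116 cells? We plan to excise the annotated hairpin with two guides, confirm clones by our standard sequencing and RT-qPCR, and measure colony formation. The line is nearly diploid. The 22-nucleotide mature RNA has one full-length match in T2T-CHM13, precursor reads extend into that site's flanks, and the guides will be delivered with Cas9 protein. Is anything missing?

Deleting a small RNA by its annotated address can fail if another source lies in DNA absent from the reference. That is the concern with miR-1275 and miR-4466, which match ribosomal repeats that older assemblies largely omit. Labs differ on whether those repeats contribute mature RNA, so such knockouts have to be judged by measurement in the cells concerned.

For this to affect you, there would have to be somewhere else to make the sequence. Your reference is a complete assembly, ribosomal arrays included, and it contains a single match. The precursor reads also tie transcription to that very site.

The plan is ready, and miR-21 should disappear once every allele is removed. Make the deletion, let your standard sequencing and RT-qPCR confirm the clones, and proceed to the colony assays.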